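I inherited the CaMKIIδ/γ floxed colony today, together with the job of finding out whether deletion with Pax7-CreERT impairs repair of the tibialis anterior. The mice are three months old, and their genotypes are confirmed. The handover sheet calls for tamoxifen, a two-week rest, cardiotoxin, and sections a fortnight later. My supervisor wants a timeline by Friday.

What will actually be missing on the day I injure them? The genes will be gone from satellite cells, but CaMKII itself may sit there for three months or more, and the old fibers can still make it. Normal repair would tell me little, and a longer rest is no dependable fix. I need those cells to divide and rebuild the muscle first.

So I will budget 18 weeks for every genotype. I'll dose for six days running, continue weekly, and injure at week 8. At week 16, I'll blot myoblasts from the injured legs of extra mice beside Cre-only controls. If the protein is gone, I'll reinjure the same muscle in the others and measure whole sections after 14 days. Otherwise, I'll look for fibroblasts or cells that escaped recombination.

The dosing was established in younger mice and the persistence evidence is preliminary, so I need a pilot that includes blotting fresh satellite cells. I'll start with eight per group, although the modest effect expected in gastrocnemius may differ here. I also want fiber sizes and Pax7 counts before reinjury, and I can't blame stem cells alone once the fibers are mutant too.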